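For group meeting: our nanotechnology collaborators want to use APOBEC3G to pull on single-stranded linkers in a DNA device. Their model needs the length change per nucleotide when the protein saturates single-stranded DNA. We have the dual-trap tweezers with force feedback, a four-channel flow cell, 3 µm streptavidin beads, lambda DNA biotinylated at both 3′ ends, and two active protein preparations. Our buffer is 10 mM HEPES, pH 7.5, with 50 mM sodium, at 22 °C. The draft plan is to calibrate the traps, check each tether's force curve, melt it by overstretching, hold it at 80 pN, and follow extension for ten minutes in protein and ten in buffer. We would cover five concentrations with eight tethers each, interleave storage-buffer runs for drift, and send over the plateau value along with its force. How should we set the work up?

The number we owe our collaborators is the difference between coated and bare single-stranded DNA, divided by the nucleotides under load, so we need to know what is actually between the beads. With biotin at both 3′ ends, each bead holds a different strand. If overstretching separated those strands completely, the tether would fall apart. Any tether surviving at 80 pN must therefore retain some base pairing, and may be a mixture of peeled DNA, melted bubbles and overstretched duplex, with the complementary strand still alongside.

That is a poor stand-in for their linkers. APOBEC3G could bind the slack strand, bridge strands or drive further melting, and each could alter the extension. Our storage-buffer runs would capture drift but none of these protein-dependent effects. We could get a reproducible plateau with both preparations and still divide by the wrong number of nucleotides. We can't say how large the error would be, but the attachment problem follows directly from the labelling.

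Other worries look smaller. Five concentrations should show whether the plateau really represents saturation, and the time courses and washout should expose slow oligomerization. The length change will depend on force, so 80 pN may not represent the device, but we are already reporting the force with the value. Still, the main reason to pull that hard is to prevent reannealing, and that reason disappears once the other strand is gone.

So we'll remake the lambda substrate with biotins at the 5′ and 3′ ends of the same strand, by ligating labelled oligonucleotides at the cohesive ends. We'll overstretch it under gentle buffer flow to wash away the unattached strand, and accept only tethers whose return curves follow single-stranded elasticity down to low force without reannealing. Then we can run the drafted series, measuring each plateau against that tether's own bare length.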